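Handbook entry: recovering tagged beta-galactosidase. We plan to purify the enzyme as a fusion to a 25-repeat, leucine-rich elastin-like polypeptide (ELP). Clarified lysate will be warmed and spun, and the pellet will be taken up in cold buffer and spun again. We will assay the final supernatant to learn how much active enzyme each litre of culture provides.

The activity you measure comes only from enzyme that redissolves before the cold spin. Long leucine ELPs dissolve again near 5 °C, but at least one tagged 20-repeat version in PBS stays aggregated after heating and brief chilling. Laboratories differ on this, and a fusion needs its own test.

1. Save some unheated sample as a reference for how much fusion you started with.
2. Warm and spin a small portion as usual, so that a failure costs little.
3. Resuspend to working concentration in ice-cold buffer, mix gently on ice for 30 minutes and spin cold. This gives the fusion time to dissolve.
4. Run the pellet, supernatant and reference on one gel. This is the essential step, because a supernatant assay cannot distinguish poor expression from discarded enzyme.
5. If much is in the pellet, try a shorter warm step and bath sonication on ice before the cold spin. Recheck the gel and the activity, since sonication can damage enzymes.

Scale up the version that returns active enzyme to the supernatant, choosing the standard cycle if it passes.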